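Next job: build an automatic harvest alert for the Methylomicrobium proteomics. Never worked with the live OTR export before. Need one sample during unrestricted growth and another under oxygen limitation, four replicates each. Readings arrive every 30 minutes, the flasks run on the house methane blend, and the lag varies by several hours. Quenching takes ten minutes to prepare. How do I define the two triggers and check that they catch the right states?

Trigger each flask on its own OTR curve, which takes care of the variable lag. Check the house blend first. With only a few percent oxygen, expect OTR to round into its plateau over hours, probably partly because headspace oxygen falls during valve closures and as respiration rises. Growth is already restricted on that shoulder, so keep both harvests clear of it.

1. Run a pilot to find the plateau height, doubling time and where ln(OTR) first bends. Check the export's units, timestamps and delay.
2. For unrestricted growth, alert when the last four or five readings give a straight rise in ln(OTR) at the pilot's early slope, with R² above about 0.98, and OTR reaches half its value at the pilot's bend. That leaves about a doubling of headroom.
3. For limitation, alert when OTR exceeds 80% of the pilot plateau and two to three hours of readings agree within about 5% without trending upward. Shorter windows can fire on the shoulder. Prepare the quench and harvest if the next reading is still flat.
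4. Confirm that oxygen causes the plateau, because methane limitation looks much the same. Cells use roughly 1.5 to 2 oxygen per methane, so compare that with the blend. Then lower oxygen by a fifth at constant methane, staying within approved nonflammable mixtures. A proportional fall supports oxygen limitation. If the plateau instead follows methane when you vary that alone, change the blend before harvesting.
5. Replay the pilot through the script one row at a time, checking that each alert fires once, clear of the shoulder, and missing readings raise a warning. Confirm that faster shaking leaves the early growth slope unchanged.

Use eight flasks, assigning four to each state beforehand, since withdrawing culture changes gas transfer. Keep each shaking and gassed until the quench is ready.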